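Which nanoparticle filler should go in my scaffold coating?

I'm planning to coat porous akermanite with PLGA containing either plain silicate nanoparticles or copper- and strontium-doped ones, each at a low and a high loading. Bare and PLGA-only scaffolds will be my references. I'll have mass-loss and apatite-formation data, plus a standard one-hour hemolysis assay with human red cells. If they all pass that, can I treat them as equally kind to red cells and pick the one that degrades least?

The usual approach is to pass everything that reads low after an hour, but with akermanite that misses later lysis and can hide the very differences you want. By 24 hours, bare scaffolds lyse something like a third of the cells and PLGA-coated ones a fifth, while a heavy loading of the doped particles reads only about 2%. The size of the gaps may differ with your amount of scaffold per tube.

Mass loss and apatite formation won't stand in for the measurement. A scaffold that degrades more, or is more bioactive, can be the less hemolytic one. Here is what to do.

1. For all six groups, make up triplicates for 1 hour and separate triplicates for 24 hours. Around 90 mg per tube works. Submerge the scaffolds in red cells suspended in sterile isotonic buffer, with mass, volume and cell concentration identical, and keep them at 37 °C.

2. Run untreated cells, water-lysed cells and cell-free blanks of every scaffold for each incubation length. Should the untreated cells lyse noticeably, redo the run with a fresher supply.

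3. Spin out the cells, clear the supernatant of particles with another spin, and log the pH.

4. Work out A541 − A700 and deduct the appropriate blank to get A. Then percent lysis = 100 × (A_scaffold − A_untreated)/(A_water − A_untreated), always with controls incubated equally long. The customary short-test limits are up to 2% for non-hemolytic and over 5% for hemolytic.

5. Make sure that a winning filler isn't just adsorbing hemoglobin. Keep diluted lysate for 24 hours with each scaffold and with none. Matching signals mean you can accept the reading, while a drop means you should count intact cells. Without this test, word a low result as "little free hemoglobin detected".

Show the two times side by side, and take forward the filler and loading with the least lysis at 24 hours.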